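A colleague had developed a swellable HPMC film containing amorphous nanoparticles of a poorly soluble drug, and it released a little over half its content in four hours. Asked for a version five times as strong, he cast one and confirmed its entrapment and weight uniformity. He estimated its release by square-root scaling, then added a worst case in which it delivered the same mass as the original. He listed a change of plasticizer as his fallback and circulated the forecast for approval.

The forecast should not be approved yet, because its worst case is too optimistic. Unchanged mass would correspond to a little over a tenth of the new payload. A film of this kind may release only a few percent, which means less drug than the original delivered.

Both calculations overlook what can happen inside a gel that lasts for hours. Amorphous particles can dissolve faster than drug escapes, and the resulting supersaturation probably ends in precipitation within the film. HPMC cannot be relied on to prevent it, and his quality checks would not reveal it.

He should first measure release from the strong film, with the original as a control. To avoid losing the signal, he should calculate the expected concentration from measured payload times area times a fraction of about 0.03, divided by medium volume. His standards should extend below that value, and the first samples should be barely diluted. He also needs to confirm that the whole dose could dissolve in that volume, using measured solubility.

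Next, he should view the entire time course both as a percentage and as mass per area. If it flattens early or falls below the control in mass, he should assay the recovered film and examine it by X-ray diffraction. Complete disintegration should be timed in simulated saliva. About nine hours would add to the concern, whereas six or so would be more encouraging, though neither is a threshold.

His fallback also needs replacing. A new plasticizer is unlikely to reverse a collapse, and neither are small additions of alginate or polyvinyl alcohol, which can also cost entrapment. The useful move is to a faster-disintegrating matrix, such as hydroxypropyl or pregelatinized starch, followed by fresh checks of content uniformity and storage crystallinity.

Finally, he should include intermediate loadings. The evidence is thin, changing polymer alters more than disintegration, and the concern should not be assumed for soluble drugs, crystalline particles or fast-dissolving films.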